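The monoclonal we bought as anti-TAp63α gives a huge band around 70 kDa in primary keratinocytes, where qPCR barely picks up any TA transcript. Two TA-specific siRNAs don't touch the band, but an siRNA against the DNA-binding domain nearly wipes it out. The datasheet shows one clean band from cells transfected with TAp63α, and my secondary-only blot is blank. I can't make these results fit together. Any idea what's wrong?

Your band is almost certainly ΔNp63α, and the antibody isn't TA-specific. ΔNp63α is abundant in keratinocytes, runs at about 70 kDa, and contains the DNA-binding domain but lacks the TA region, which explains both your qPCR and your siRNA results. The antibody probably binds a shared region, such as the α C-terminus. The datasheet only shows that it can detect TAp63α, and your blank secondary-only blot only clears the secondary.

To confirm this, I would do the following:

1. Ask the supplier for the immunogen or mapped epitope, and whether they tested ΔNp63α. Align the entire immunogen against both isoforms, since even a fragment described as N-terminal can extend into shared sequence. An epitope outside the TA-specific N-terminus would essentially settle it.
2. Knock down ΔNp63 with an siRNA against its unique 5′ sequence, at around 10 to 20 nM, and blot after 48 to 72 hours. The band should collapse. A ΔN-specific antibody, often sold as anti-p40, should detect a band at the same position.
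3. Express TAp63α and ΔNp63α separately in HEK293T cells, which have little endogenous p63, and run them beside your keratinocyte lysate on an 8% gel. Include an empty-vector control, and confirm expression with an anti-tag or pan-p63 antibody. I expect your antibody to detect both, with your band matching ΔNp63α and TAp63α running higher. Load very little transfected lysate, and remember that tags add size. Cotransfecting your TA siRNAs in extra wells will also verify that they work.

If you need to measure TAp63, choose an antibody whose immunogen lies wholly within the TA-specific N-terminus and validate it on those same lysates. You may well see nothing in keratinocytes, given how little transcript there is. Immunoprecipitating with the TA antibody before blotting for total p63 can help, but isoform-specific qPCR is the more dependable fallback.

The current antibody may still be useful for following ΔNp63α in these cells, provided you describe it as recognizing multiple isoforms. Revisit any earlier results that you attributed to TAp63α, and send the supplier your blots, since you have good grounds for a replacement or refund.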